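Read hastily, a bright energy-transfer signal at a nerve terminal says that it is ready to release transmitter. But the signal only shows two fusion proteins associating. Cut their third partner and release stops while the hotspot stays, probably because the remaining pair still binds.

My other reading concerned gene repair. A reporter carrying its own promoter can mark many cells in which the corrective sequence produces almost nothing, possibly through interference between promoters. In both cases, the thing observed needs fewer working parts than the thing claimed.

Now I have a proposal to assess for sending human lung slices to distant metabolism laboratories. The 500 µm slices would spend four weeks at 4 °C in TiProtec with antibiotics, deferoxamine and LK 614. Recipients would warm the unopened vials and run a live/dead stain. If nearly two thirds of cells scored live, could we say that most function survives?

Again the claim reaches beyond the observation, and any failure in between would be scored as success. Dye exclusion sits where the hotspot and reporter sat, with metabolism in place of release or protein. I see shared reasoning here, without a shared mechanism. We could claim mostly intact membranes, while possibly distributing tissue with a tenth of its fresh activity.

That figure is specific to lung slices stored with these iron chelators, and comes from few donors. Compared with chelator-free storage, activity is equal at two weeks, about half at three and a fifth at four, with no warning from the stain. Iron depletion during rewarming might be responsible.

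I will recommend removing both chelators, and promising no more than about half of fresh activity. Before anything ships, we should hold each donor's punches in both formulations for four weeks, rewarm them in their vials for three hours at 37 °C, and select on triplicate Alamar Blue readings relative to baseline.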